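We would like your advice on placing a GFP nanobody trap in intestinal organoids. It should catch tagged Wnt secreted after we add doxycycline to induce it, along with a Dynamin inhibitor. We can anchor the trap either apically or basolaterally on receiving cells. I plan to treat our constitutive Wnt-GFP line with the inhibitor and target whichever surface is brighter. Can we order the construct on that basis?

Targeting the brightest surface assumes that fresh protein follows the constitutive pattern. In Dynamin-blocked fly wing discs, constitutive cholesterol-modified Hedgehog-GFP coats basal membranes besides forming puncta, whereas protein induced with the block is largely punctate, without an observable coat. Whether your Wnt differs likewise needs checking. In trap-free organoids, add doxycycline and inhibitor together, keeping uninduced and inhibitor-free controls. Image several through the whole epithelium and lumen, beside equally inhibited constitutive organoids at matching settings. Hold the order, and choose the anchor from where the induced Wnt appears.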